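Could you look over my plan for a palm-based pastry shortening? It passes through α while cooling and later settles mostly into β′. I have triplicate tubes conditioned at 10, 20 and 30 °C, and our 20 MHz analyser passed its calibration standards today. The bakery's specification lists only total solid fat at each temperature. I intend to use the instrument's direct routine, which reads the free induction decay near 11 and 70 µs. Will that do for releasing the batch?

Yes, run the direct routine. Trouble arises when you divide the solid signal among crystal forms using one function each, because the α Gaussian can take up signal belonging to β/β′. That job calls for added CPMG echoes and range-restricted distributions.

Your specification asks only for total solids, so you have no α term to inflate. Follow the bakery's conditioning protocol and calculate percent solids as 100·f(S₁₁ − S₇₀)/[f(S₁₁ − S₇₀) + S₇₀], where S denotes each reading and f is your calibrated dead-time correction. Average the triplicates and compare them with the release limits.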